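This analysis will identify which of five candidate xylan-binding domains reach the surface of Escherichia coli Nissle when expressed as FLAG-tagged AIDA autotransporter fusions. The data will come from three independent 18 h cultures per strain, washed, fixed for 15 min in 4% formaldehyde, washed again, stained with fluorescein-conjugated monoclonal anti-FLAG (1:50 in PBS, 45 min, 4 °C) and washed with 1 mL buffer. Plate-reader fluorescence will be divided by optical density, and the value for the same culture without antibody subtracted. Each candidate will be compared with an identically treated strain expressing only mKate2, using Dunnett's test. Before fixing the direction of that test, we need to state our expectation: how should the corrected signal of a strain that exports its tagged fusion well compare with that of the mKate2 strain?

The AIDA translocator inserts into the outer membrane and carries its fused passenger to the cell exterior. Antibodies are too large to cross an intact outer membrane, so staining without a permeabilization step mainly reports exposed FLAG. Dividing by optical density adjusts for cell amount, and subtracting the unstained value removes autofluorescence. The mKate2 strain then measures the background from antibody retained by untagged cells.

That control lacks the anchor and binding domains, so we considered whether these could retain antibody independently of FLAG. They would need to bind it tightly enough to survive washing, and there is little reason to expect that. The anchor is largely buried in the membrane and is not an immunoglobulin-binding protein, while the candidate domains recognize xylan chains, which antibody glycans do not contain. Any weak sticking should be small beside monoclonal recognition of an exposed tag, and does not alter the prediction.

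**A strain that exports its fusion well should give a clearly higher corrected signal than the mKate2 strain**, which should remain near background. We will therefore use a one-sided Dunnett's test for candidate greater than control, at a family-wise alpha of 0.05, with the three independent cultures as replicates. We will report each difference with its confidence bound. Candidates significantly above the control will be scored as surface displayed, and the remainder as having no detectable display under these conditions.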